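A test that recognises one version of something reports its other versions as absent.

Oceanographers count Richelia, a bacterium living inside diatoms, by its orange glow on filters. In some blooms it glows red, for unknown reasons, like its host's chloroplasts, and occupied diatoms are scored as empty.

Cell biologists use the protein antithrombin to detect a particular sulfate on cell-surface sugars. It binds only some arrangements of that sulfate, so deleting an enzyme can abolish binding while most of the sulfate remains. Both tests cover less than their users suppose.

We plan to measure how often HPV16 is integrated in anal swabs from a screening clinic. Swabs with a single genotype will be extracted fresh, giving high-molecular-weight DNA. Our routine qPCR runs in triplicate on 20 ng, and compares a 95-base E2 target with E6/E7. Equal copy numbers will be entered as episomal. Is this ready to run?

Not yet, because one narrow signal is standing for a varied class of events. Losing the E2 target, like glowing orange or binding antithrombin, marks only some members. A viral circle that opens elsewhere can keep those 95 bases and be entered as episomal. In cervical DNA, E2 alone misses about a quarter of integrations. Suspect an undercount in anal swabs too, though its size needs checking.

A ratio registers only breaks or deletions that interrupt an amplicon, so amend the protocol as follows.

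1. Cover E1, E2, E4/E5, L2 and L1 with five genotype-specific amplicons of 1–2 kb, leaving minimal gaps. Use an E6/E7 reference of similar length.
2. Lengthen extension, verify efficiency and run a standard curve for each.
3. Divide each tile's copy number by E6/E7, and keep the smallest ratio.
4. Provisionally call integration at 0.9 or below, lowering this cutoff if intact controls fall beneath it.
5. Sequence junctions in a subset, checking that breakpoints match the depleted tiles.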